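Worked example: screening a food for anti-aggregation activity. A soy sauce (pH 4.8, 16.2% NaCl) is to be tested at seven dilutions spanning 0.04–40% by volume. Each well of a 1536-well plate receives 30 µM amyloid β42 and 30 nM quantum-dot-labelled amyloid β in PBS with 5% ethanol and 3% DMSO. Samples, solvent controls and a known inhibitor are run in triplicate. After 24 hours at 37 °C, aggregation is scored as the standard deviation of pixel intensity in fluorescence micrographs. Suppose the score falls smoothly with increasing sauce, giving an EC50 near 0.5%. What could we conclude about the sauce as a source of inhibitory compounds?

My first thought is the salt, since amyloid β aggregation responds to ionic strength and 16.2% NaCl is about 2.8 M. At 40% sauce, that adds roughly 1.1 M, enough to change aggregate shape and perhaps destabilise the quantum dots. But the EC50 is set near 0.5%, where the sauce adds only about 14 mM to the roughly 140 mM in PBS. A 10% increase would have to produce half the full effect, which is implausible, and modest extra salt generally favours aggregation anyway. Acidity fades in the same way: it could overwhelm the buffer in the strongest wells, but PBS should hold a 200-fold dilution near neutral.

Next I wonder about colour, because a dimmer image has a smaller standard deviation even if the aggregates are unchanged. To explain the midpoint, the sauce would have to remove around half the signal. If I take a rough absorbance of a few tens per centimetre for neat sauce in blue light, a 200-fold dilution over a millimetre or two gives a few hundredths. That means a loss of around a tenth or less. Darkening could deepen the bottom of the curve, but it is unlikely to create a transition at 0.5%.

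Is there enough other material at that dilution to act on the peptide? Soy sauce contains very roughly 10–20% non-salt solids, leaving 0.5–1 mg/mL of peptides, amino acids, sugars and browning products against about 0.14 mg/mL of amyloid β. Real inhibition is therefore chemically reasonable.

I would conclude that the sauce probably does contain constituents, other than salt, that inhibit the formation of visible amyloid β aggregates, with an EC50 near 0.5% by volume in this assay. I would give the most concentrated wells little weight and consider the sauce worth fractionating. The result does not yet identify the compounds, show what happens to soluble oligomers or imply a dietary benefit.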